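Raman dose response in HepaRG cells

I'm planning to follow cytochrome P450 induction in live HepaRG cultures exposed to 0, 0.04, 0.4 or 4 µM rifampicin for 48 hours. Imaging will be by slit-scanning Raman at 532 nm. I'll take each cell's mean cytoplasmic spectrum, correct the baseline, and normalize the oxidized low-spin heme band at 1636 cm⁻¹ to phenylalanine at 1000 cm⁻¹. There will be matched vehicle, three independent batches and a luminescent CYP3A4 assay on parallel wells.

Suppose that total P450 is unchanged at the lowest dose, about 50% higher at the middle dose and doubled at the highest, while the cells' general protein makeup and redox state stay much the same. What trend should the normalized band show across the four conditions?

Let's start with what contributes to the ratio. The numerator contains oxidized low-spin P450 plus other hemes and some protein background, while phenylalanine tracks total protein. With protein makeup and redox state steady, more P450 should raise the ratio.

We should consider cytochrome c, since its oxidized form scatters here too. In respiring cells, much of it is reduced, and that form is recognizable by strong bands near 750, 1130 and 1585 cm⁻¹. To imitate a substantial P450 increase, the oxidized pool would have to grow considerably with dose. That conflicts with the stated stability of the cells, so we can treat it as background and use those other bands as a check.

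Next we have rifampicin itself, which is coloured and enters hepatocytes. Could it add signal or absorb the light? Its main visible absorption is near 475 nm and is much weaker at 532 nm. At 4 µM or less, even with some accumulation, absorption across a cell is negligible. Broad fluorescence is largely removed with the baseline, and its own bands are unlikely to rival the cellular heme signal. Vehicle effects are matched.

Finally, the laser can photoreduce or bleach heme. With the same modest exposure throughout, that would mainly reduce sensitivity, and we have no reason to expect it to reverse the dose order.

We should therefore see vehicle and 0.04 µM about equal, a rise at 0.4 µM and the highest value at 4 µM. Because part of the band is constant background, the increases should be smaller than those in total P450. If P450 supplied half the starting band, for illustration, we would get roughly 1, 1, 1.25 and 1.5. CYP3A4 activity should follow the same general trend, probably with a larger fold change.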